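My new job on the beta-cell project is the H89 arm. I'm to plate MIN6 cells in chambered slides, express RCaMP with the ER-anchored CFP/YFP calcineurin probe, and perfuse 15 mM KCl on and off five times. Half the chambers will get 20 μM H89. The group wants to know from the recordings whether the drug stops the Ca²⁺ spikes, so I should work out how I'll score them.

The first instinct would be to threshold the red channel and compare peak counts. That would give me zero under H89, and the zero would be wrong, because these cells go on spiking when the drug has erased their RCaMP response. Probably the spikes become too small for RCaMP's affinity. YC-Nano50 binds Ca²⁺ more tightly and is built differently, so it serves me whatever the cause.

It is also a CFP/YFP sensor, which means it can't share cells with the calcineurin probe. I'll reserve chambers for YC-Nano50 plus RCaMP and run the same perfusion program on them, treated and untreated. H89 goes on ahead of pulse one and into every reservoir for the treated runs. I'll also switch between two lines of ordinary buffer to see what perfusion alone does.

Untreated chambers must show both indicators keeping time with KCl. Then I'll tally YC-Nano50 rises that match a pulse, come back down, and outstrip the switching artifact. Where only YC-Nano50 responds in H89, I'll tell the group that spikes of undetermined size persist in the parallel chambers.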